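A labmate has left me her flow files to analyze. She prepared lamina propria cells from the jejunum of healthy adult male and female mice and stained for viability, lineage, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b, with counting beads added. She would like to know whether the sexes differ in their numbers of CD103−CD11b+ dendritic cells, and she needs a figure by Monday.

The usual approach excludes CD64+ cells and calls the remaining CD11c+CD24+CD103−CD11b+ cells dendritic cells, which has the flaw of admitting CD64− macrophages in the colon. There, roughly 30% of the gate is CD14+, and I would need CD14 with CD26 to tell the CD26+ dendritic cells from the CD26− macrophages.

These samples are jejunum, though. Both CD14+ subsets are essentially absent from the small intestine of healthy adult mice, so her panel is adequate. I will draw the standard gates, convert events to counts with the beads, and compare the sexes without any correction.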